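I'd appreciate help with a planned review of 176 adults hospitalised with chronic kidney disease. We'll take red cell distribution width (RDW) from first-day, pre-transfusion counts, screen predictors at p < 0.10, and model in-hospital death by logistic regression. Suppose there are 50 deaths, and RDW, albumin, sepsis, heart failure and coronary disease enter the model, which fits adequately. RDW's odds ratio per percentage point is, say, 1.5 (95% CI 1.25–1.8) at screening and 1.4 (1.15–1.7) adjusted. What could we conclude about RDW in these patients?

Adjustment moves the odds ratio from 1.5 to 1.4, so about five-sixths of the association remains on the log scale, with an interval clearly above 1. Using first-day, pre-transfusion counts also means that transfusion during the admission cannot have produced the high readings.

Because RDW and albumin both track inflammation and nutrition, their overlap could make the separate coefficients unstable. Serious collinearity would show itself through a much larger standard error, often with an erratic change in the estimate. The intervals given imply standard errors for the log odds ratio of roughly 0.09 before adjustment and 0.10 afterwards, and the estimate falls only modestly. Collinearity is therefore not creating the result, and including albumin usefully shows that RDW carries information beyond it.

Screening and fitting in the same patients can also exaggerate an effect. However, 50 deaths for five predictors is reasonable, and RDW lies more than four standard errors from the null at screening, so it did not enter by narrowly passing the threshold. Its adjusted coefficient would have to shrink by roughly 40% for the interval to reach 1, far more than the slight optimism expected from a model of this size.

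The supportable conclusion is that higher admission RDW is associated with in-hospital death in these patients independently of albumin, sepsis, heart failure and coronary disease. Each additional percentage point corresponds to about 40% higher odds of death, with a plausible range of 15% to 70%. This makes RDW a prognostic marker in this cohort, without establishing that it causes death or providing a validated clinical cut-off.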